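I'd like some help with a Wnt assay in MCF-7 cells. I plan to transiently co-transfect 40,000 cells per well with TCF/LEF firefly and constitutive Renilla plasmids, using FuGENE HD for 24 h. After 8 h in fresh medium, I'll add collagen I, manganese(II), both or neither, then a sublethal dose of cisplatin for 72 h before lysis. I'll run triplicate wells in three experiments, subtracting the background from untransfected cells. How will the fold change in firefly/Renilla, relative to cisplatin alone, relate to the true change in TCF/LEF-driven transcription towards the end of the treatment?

Your ratio will follow TCF/LEF activity as long as collagen and manganese don't separately change the Renilla reference or the light-producing reactions. Timing is in your favour: both luciferases ordinarily turn over within hours, so the lysate mainly reflects late transcription.

Cisplatin can form adducts on plasmids and suppress their transcription, potentially affecting the two reporters unequally. However, every well in your comparison receives the same sublethal dose, so this should largely cancel. The same applies to FuGENE stress, since transfection finishes before the treatments differ. Plasmid loss over the roughly four days will weaken both signals together, and would matter mainly if firefly approached the untransfected background.

The additives also have other effects. Manganese can substitute for magnesium in the firefly reaction, but after washing and lysis, carryover should be small beside the millimolar magnesium in the reagent. Collagen usually comes in dilute acid, which the medium should buffer at ordinary addition volumes. Either additive could alter cell number, which Renilla corrects for. I am assuming a manganese dose that the cells tolerate for 72 h, as prolonged exposure near millimolar levels can be toxic.

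The most credible remaining risk is that adhesion signalling changes the constitutive promoter. A 20% rise in Renilla expression per cell would lower your ratio by about 17%, enough to blur a small effect. Creating a false twofold change would require Renilla to halve or double selectively, and nothing here makes that likely. A mutated-site reporter run in parallel would help if the effect proves small.

I would expect your fold change to approximate the true relative change in TCF/LEF-driven transcription, in both direction and size. Read it as the average reporter response of surviving transfected cells over the last several hours, relative to cisplatin alone. An early pulse that had subsided by then would be missed.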